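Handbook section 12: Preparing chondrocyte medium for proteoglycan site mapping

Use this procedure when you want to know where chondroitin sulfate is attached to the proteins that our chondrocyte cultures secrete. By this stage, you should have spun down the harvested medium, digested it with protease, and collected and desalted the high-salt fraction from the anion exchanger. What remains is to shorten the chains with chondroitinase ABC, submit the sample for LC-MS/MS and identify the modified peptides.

Your fraction also holds nucleic acids, which bind the same resin and inhibit chondroitinase.

1. Digest them with benzonase (two hours, 37 °C, pH 8.0, 2 mM MgCl2), because otherwise even overnight lyase treatment can leave predominantly octasaccharides.
2. Heat-inactivate and ultrafilter to clear the fragments, and only afterwards add chondroitinase.
3. Process one portion without benzonase, since the effect's size is poorly established across cultures.
4. Search for hexasaccharides plus zero to four additional 379.1115 Da units, especially wherever nuclease was skipped, because unlisted remnants go unreported.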